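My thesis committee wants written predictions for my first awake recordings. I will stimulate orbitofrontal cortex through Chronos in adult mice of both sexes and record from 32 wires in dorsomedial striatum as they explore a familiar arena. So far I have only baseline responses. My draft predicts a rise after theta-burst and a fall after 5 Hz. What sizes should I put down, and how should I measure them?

Put down approximately zero relative to controls for both. Your draft follows the slice rules, which succeed in certain awake preparations but can overshoot here by nearly the entire predicted effect. Reversing the signs would be no safer. Add a group given 60 Hz for five minutes, and predict pronounced depression lasting through the session.

Tell the committee that the basis for these predictions is modest and that results are inconsistent among laboratories, so your first aim is to test them locally.

Run all three protocols alongside time-matched mice that get only test pulses, since responses can wander without induction. Use 15 ms pulses at 0.2 Hz for 30 minutes before and after, measuring peak-to-peak amplitude within 100 ms of each. Plot 100 × amplitude / mean baseline amplitude by minute. Average the responsive wires so that each mouse counts once, then report each group's change minus the controls' change with a confidence interval. Trust a flat result only after confirming evoked spiking and showing that the response can change.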